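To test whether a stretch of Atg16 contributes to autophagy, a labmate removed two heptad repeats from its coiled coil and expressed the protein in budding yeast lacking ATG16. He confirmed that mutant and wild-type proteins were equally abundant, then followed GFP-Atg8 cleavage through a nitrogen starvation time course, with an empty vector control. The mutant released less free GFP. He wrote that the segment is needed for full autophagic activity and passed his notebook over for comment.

The protein is budding yeast Atg16, which has no WD40 domain. Its heptad repeats belong to a coiled coil, so this deletion cannot leave an incomplete propeller behind.

That would be a real concern with a WD40 repeat deletion in mammalian ATG16L1. There, removing one of the seven repeats can all but eliminate LC3 lipidation and stop FIP200 from binding a site that was never removed. Taking away the entire domain is less severe, although induction may lag by hours and resting turnover may fall unnoticed at a single stimulated endpoint. The evidence is narrow and labs disagree, so anyone making those mammalian constructs should test timing and basal degradation themselves.

For this yeast experiment, the standard analysis is sound. He should divide free GFP by the sum of free GFP and GFP-Atg8 in each lane, then compare mutant, wild type and empty vector at each time across independent cultures. A reproducible reduction at equal Atg16 abundance supports his sentence as written.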